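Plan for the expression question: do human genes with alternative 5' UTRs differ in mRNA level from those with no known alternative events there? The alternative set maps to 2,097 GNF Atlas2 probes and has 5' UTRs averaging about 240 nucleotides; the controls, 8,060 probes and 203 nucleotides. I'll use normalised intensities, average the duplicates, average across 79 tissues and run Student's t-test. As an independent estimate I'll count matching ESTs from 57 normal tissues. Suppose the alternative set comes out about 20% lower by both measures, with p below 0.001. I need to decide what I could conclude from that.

With thousands of probes in each set, a small p value comes easily, so the useful evidence is the size of the difference and the agreement between methods. Hybridisation intensities and EST counts have largely different technical weaknesses, which makes a shared 20% deficit hard to blame on either platform.

The sets are not matched for 5' UTR length, and highly expressed genes tend to be compact. Could length account for the gap? The means differ by 37 nucleotides, or about 18%, whereas individual UTRs range from tens of nucleotides to over a thousand. To produce a 20% deficit, expression would have to fall more than in inverse proportion to length, so that doubling a UTR cut mRNA by roughly 60%. The real relationship is weak, with enormous scatter. Allowing, as a rough estimate, a 10 to 20% fall per doubling, the mismatch would contribute only about 3 to 5%. Nor should 37 extra bases at the 5' end appreciably alter detection, since these probes mostly target the 3' end and the added length is tiny relative to a whole mRNA. Length matching would leave most of the difference in place.

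Alternative events are also easier to discover in abundant transcripts. That tends to move highly expressed genes into the alternative set, working against the result supposed here.

I could therefore conclude that human genes with known alternative 5' UTRs have modestly lower mRNA levels, by about 20% on average across tissues, than genes with no known events there, with array and EST data in agreement. I would report it as an association between gene class and mRNA abundance.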